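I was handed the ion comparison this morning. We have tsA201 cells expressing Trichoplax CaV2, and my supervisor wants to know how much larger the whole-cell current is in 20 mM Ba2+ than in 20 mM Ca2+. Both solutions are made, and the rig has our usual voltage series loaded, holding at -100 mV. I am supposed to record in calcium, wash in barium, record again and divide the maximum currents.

A ratio needs a steady numerator, and our usual series won't give me one. This channel's Ba2+ current dwindles as pulses accumulate, so my answer would depend on how many I had delivered. Could I just wait longer? No, even a minute at -100 mV fails to prevent it.

The edit that matters is inserting 50 ms at -200 mV directly ahead of every test step. I'll try 200 ms tests, 30 s apart, and run the identical waveform in both solutions. I expect Ba2+ to give roughly one and a half times the Ca2+ current. Without the prepulse, I could overstate that nearly threefold.

I should pick cells with about 100 pA in Ca2+ so that voltage error stays small after the switch. I'll also keep an eye on leak, since the seals may suffer.

Nobody knows why the prepulse works, so I want to verify it here by repeating +10 mV steps with and without it in each ion. It should steady the Ba2+ peaks and leave Ca2+ alone.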